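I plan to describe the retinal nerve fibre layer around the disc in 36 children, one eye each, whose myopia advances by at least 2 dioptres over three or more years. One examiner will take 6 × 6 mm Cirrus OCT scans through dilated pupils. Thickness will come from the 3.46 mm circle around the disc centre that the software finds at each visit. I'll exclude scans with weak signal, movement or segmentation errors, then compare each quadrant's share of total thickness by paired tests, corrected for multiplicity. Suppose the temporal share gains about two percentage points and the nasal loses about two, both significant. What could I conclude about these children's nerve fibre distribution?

I first need to ask whether the circle samples the same tissue at both visits. Two dioptres of progression means roughly 0.7 to 0.8 mm of axial elongation, which enlarges the circle on the retina by about 3%. That lowers measured thickness by a few percent, but it largely cancels when I calculate shares, so it is unlikely to explain opposing changes of two points.

The centre worries me more. As children become myopic, the disc often tilts, its temporal margin remodels and a crescent develops. The software finds the centre afresh from those changing boundaries, so the circle can move relative to the retina. A nasal shift brings its temporal arc closer to the converging fibres, where the layer is thicker, and takes its nasal arc farther out, where it is thinner.

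How far would it need to move? The radius is 1.73 mm, so a 0.1 mm shift changes those distances by about 6%. If thickness varies roughly inversely with distance, a quadrant holding 18% of the total gains or loses about one point, with the temporal change potentially larger as the edges of the arcuate bundles enter it. Roughly 0.15 to 0.2 mm could therefore produce my whole result. That is only about a tenth of a disc diameter, and plausible over years of progression. Such scans would pass my quality checks, and a consistent drift would readily reach significance.

I could conclude that the profile on the automatically centred circle changed, but not that the nerve fibres redistributed. Real temporal displacement of bundles is possible, yet recentring alone could give this pattern. I would register each child's scans using vessel branch points away from the disc, correct for magnification, measure the centre's displacement and resample the follow-up cube on the baseline circle. A change that persists would support redistribution relative to those landmarks, while one that disappears would point to movement of the circle.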